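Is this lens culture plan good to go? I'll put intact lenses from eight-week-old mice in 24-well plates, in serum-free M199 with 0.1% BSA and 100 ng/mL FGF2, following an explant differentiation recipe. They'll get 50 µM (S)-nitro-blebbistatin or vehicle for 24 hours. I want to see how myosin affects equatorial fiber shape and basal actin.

Best answer: You've imported a concentration from an experiment with the opposite goal. Enough signal to switch a cell's fate can be far more than is needed to preserve a tissue, and the surplus becomes a treatment in your controls. Here it will probably strip away normal lamellipodia and compress the tips, masking some of what the drug does.

Use 1 ng/mL FGF2 in all wells, which keeps intact mouse lenses near normal for a day. Effects at your dose are extrapolated, but even 5–25 ng/mL further suppresses protrusions and tightens packing. Don't omit it, or extra protrusions and stress fibers appear. Also drop nitro-blebbistatin to 40 µM, which works without the abnormal fibers seen at 50. Confirm your FGF2 batch by comparing vehicle lenses with freshly fixed ones, aligned at the fulcrum.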